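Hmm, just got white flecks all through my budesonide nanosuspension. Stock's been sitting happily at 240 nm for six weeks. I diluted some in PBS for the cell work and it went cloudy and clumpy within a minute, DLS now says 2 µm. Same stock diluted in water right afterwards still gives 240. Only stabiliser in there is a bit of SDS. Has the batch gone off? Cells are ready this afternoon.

Your batch is almost certainly fine, since it still reads 240 nm in water. SDS stabilises by charge alone, and the salt in PBS screens that charge while dilution strips SDS from the surface, so the particles clump. Culture medium is likely to do the same.

For this afternoon, coat the particles before they meet salt:

1. Mix an aliquot of stock with an equal volume of 1 to 2% poloxamer 188 in sterile water and leave it for 15 to 30 minutes. Polysorbate 80 at about 0.1% is an alternative, though harder on cells.
2. Make any intermediate dilutions in water containing stabiliser.
3. Add this to warm complete medium with good mixing just before dosing, keeping the addition to about 1 to 2% of the volume.
4. Check a trial at your highest dose by eye and DLS, immediately and after 30 minutes at 37 °C. Run a medium blank, because serum scatters too.

If it still clumps or you have neither surfactant, try premixing with serum or about 1% BSA in water. Discard the flecked PBS dilution and include a vehicle control with matching SDS and stabiliser.

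Budesonide dissolves to roughly 20 µg/mL in water, so at low doses the particles will dissolve and a poor DLS signal is expected.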